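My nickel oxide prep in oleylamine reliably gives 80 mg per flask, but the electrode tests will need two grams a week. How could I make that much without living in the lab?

I'd scale up the batch, aiming for two 1 g runs a week.

1. Try doubling or tripling the precursor concentration at your present volume, since these preps often use far more oleylamine than they need.
2. If the size holds, go to about 300 mg, then 1 g, with strong stirring and the flask under half full.
3. Match your original heating ramp using an internal thermocouple, and degas near 100 °C to limit bumping.
4. Precipitate with ethanol in large centrifuge bottles, because washing will become the bottleneck.

Check each batch by XRD, as hot oleylamine can produce nickel metal, then pool the good ones for consistent electrodes. If quality slips, or the prep needs hot injection, run six 170 mg flasks in a heating block twice weekly.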